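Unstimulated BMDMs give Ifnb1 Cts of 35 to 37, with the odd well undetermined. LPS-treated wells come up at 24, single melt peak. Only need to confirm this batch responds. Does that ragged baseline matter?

No, your batch clearly responds. Resting BMDMs make almost no Ifnb1, so Cts of 35 to 37 with occasional dropouts are just sampling noise at a few copies per well. A Ct of 24 with a single melt peak is at least 11 cycles above that, which means roughly a thousandfold induction or more, provided your reference gene is similar across samples.

The baseline only makes the exact fold change unreliable, so record the LPS value relative to your reference gene, describe the unstimulated wells as at or below the detection limit, and go ahead with the cells. Keep some of this LPS cDNA as a positive control for the next batch.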